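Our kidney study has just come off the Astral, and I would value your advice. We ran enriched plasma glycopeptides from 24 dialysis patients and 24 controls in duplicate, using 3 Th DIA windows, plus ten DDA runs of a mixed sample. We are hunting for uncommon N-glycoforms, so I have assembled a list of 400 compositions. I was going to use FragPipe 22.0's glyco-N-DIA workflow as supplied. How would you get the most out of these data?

I would search the DIA runs themselves in Byonic, taking precursor masses and charges from MS1. Allow two precursors per scan, filter at a 1% false discovery rate, and keep hits found in both duplicates.

Your proposed library would exclude every composition lacking a UniMod identifier, perhaps costing nearly half your identifications regardless of list size or run count. Feeding DIA to MSFragger as DDA finds very little, and DIA-Umpire offers about a quarter of Byonic's depth. The evidence is slim, so confirm unusual glycans through Y ions and monoisotopic peaks.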